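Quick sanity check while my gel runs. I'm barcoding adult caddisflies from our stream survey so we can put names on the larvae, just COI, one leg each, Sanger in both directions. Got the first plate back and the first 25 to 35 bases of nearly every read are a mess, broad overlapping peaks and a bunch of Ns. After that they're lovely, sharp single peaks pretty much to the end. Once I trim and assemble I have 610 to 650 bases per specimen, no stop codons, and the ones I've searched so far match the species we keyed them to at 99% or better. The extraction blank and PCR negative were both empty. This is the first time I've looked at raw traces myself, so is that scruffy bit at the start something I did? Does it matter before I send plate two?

That's completely normal, and it's nothing you did. Almost every Sanger read starts with 20 to 40 poor bases, because the shortest fragments don't separate cleanly in the capillary and the base caller struggles with them. With clean negatives, no stop codons and matches that agree with your keying, you can send plate two exactly as you did the first.

You're also losing very little. Each read covers the other's scruffy start, and the standard barcode is 658 bases, so 610 to 650 is plenty for putting names on larvae.

For the rest of the survey, I'd keep to this routine:

1. Trim the ends automatically at about Q20, then look at the traces wherever the two directions disagree.
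2. Remove any primer sequence from the far end of each read, since those bases come from the oligo rather than the animal.
3. Keep the original trace files and the adults under the same voucher numbers, so you can revisit an identification or deposit the records in BOLD.
4. When the larvae are sequenced, put them in one alignment with the adults and build a quick neighbor-joining tree. Most should sit tightly with a named adult, usually within about 2%. Search any leftovers in BOLD, as they're often species that weren't flying when you collected.

If there's room on plate two, include two or three males of each species, since their genitalia usually give you the most secure names.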